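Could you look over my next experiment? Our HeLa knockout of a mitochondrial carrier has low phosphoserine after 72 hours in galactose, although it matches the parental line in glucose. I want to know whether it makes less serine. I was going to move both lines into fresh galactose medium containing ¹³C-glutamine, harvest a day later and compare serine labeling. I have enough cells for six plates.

I would use a brief glucose pulse instead. Glutamine barely labels 3-phosphoglycerate (3-PG), so your comparison would rest on weak signals, and refeeding disturbs the cells. Labeled galactose would enter glycolysis slowly. Although glucose eventually hides your phenotype, an established block can survive minutes of it.

Grow both lines in galactose for 72 hours, seeding for equal cell numbers at harvest. Then spike concentrated [U-¹³C₆]glucose straight into the medium they are sitting in, using the lowest dose that labels 3-PG well in a pilot. Quench triplicate wells at 10 minutes and another set at 30.

Measure 3-PG and phosphoserine by ion chromatography–MS and serine by HILIC–MS. Correct for natural abundance, then divide M+3 by the total of M+0 through M+3. Strong, matching 3-PG labeling with weaker product labeling in the knockout indicates a block after 3-PG.

This design has had limited testing, so check that unpulsed knockout wells show high 3-PG and low products. It will not give absolute flux on galactose, and it could miss a defect that glucose reverses immediately.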